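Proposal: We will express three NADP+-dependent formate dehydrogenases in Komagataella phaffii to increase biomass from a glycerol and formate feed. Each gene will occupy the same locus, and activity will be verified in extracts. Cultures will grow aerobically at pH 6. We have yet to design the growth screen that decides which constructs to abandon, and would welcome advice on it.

Review: The screen will judge each addition by a single net outcome, in cells already strained by their feed. When an addition relieves one limitation while aggravating another, it can score exactly like one that does nothing.

Your enzymes should relieve a shortage of NADPH. But formate inhibits respiratory complex IV, promoting reactive oxygen species (ROS), and a more reduced NADPH pool may add to the damage. Extract assays would miss that cost, so a simple ranking could eliminate a useful enzyme.

In formate-grown Yarrowia, oxidative stress can cancel the growth benefit of such a construct. That evidence is narrow, and extra NADPH lowers ROS in several other microbes, so for Komagataella this is a suspicion to test.

Please screen the parent and each construct, using three independent clones, with and without butylated hydroxytoluene. Start this antioxidant at 10 mg/L from a 1,000-fold acetone stock, match the acetone in controls, and reduce the dose if the parent suffers. Look for an engineered strain that beats the protected parent and gains proportionally more from protection than the parent does. Stain with dichlorofluorescin diacetate as well: masking should show as extra ROS that the antioxidant removes. Retain any active construct that wins only when protected.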